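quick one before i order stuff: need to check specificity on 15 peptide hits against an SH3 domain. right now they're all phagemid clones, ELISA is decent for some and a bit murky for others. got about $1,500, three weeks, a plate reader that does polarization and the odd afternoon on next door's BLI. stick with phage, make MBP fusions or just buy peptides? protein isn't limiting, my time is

Buy peptides and run competition polarization, since that takes the least of your time. Order the 15 unlabelled at 1 to 4 mg, a scrambled control, and one purified fluorescein tracer, ideally a known ligand of your domain. Include its unlabelled version as a positive control.

Get the quote and delivery date today. Purifying everything could break both budget and deadline, but desalted crude peptides with mass confirmation will do for rough ranking. If it's still too much, drop near-duplicate sequences.

Titrate the domain against about 10 nM tracer, then fix protein near the Kd and compete with threefold peptide dilutions from about 300 µM, since SH3 affinities are often micromolar. Include 0.01% Tween, matched DMSO and wells without protein to catch peptide artefacts.

Displacement shows binding at the tracer's site. If you mean selectivity over other SH3s, each needs a working tracer, so a single phage ELISA against those domains while you wait is the quicker screen. Peptides that don't compete could bind elsewhere, so keep any with a convincing ELISA.

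MBP fusions are the fallback if synthesis is too slow or peptides are insoluble, but they mean 15 clonings and preps. Save BLI for biotinylated versions of the best two, if money remains, and use steady-state fits because the kinetics are usually fast.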